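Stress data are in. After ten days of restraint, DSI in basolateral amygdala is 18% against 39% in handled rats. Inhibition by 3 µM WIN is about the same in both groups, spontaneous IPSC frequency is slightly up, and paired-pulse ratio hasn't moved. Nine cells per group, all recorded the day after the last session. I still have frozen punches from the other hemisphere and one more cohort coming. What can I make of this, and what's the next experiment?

Stress appears to have weakened 2-AG signaling, but you can't yet tell whether the fault lies in supply or at CB1. WIN is efficacious enough to need only a fraction of the receptors, so even its full curve can look normal despite a loss of function that cuts endocannabinoid responses. Evidence for this is mixed, and it may not hold at CB1-rich inhibitory synapses, so test it directly.

Unchanged paired-pulse ratio argues against a large shift in basal release probability, and the small rise in spontaneous IPSCs could reflect either less endocannabinoid tone or more interneuron firing. Check that the DSI difference holds by animal, since nine cells may represent only a few rats. Look at your existing DSI decay now: faster recovery would favor increased clearance by MAGL, while a smaller peak with similar decay would favor reduced production or weaker CB1 signaling.

In the next cohort, keep the same timing and apply 2-AG, which bypasses synthesis (start at 0.1 to 10 µM, going higher if slices need it). In separate slices, test the partial agonist THC at about 1 µM, stimulating at 0.1 Hz. Weaker responses to both indicate impaired CB1 function, while normal responses point to supply. If 2-AG is weaker, repeat a submaximal concentration with the MAGL inhibitor JZL184 (1 µM, preincubated for about an hour). A persisting deficit argues against faster breakdown.

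Then measure DSI with 0.5, 2, 5 and 10 second depolarizations, in interleaved slices with vehicle or JZL184. If CB1 is intact, catching up with longer steps suggests weaker calcium triggering. A persistently low ceiling suggests limited synthesis, while normalized amplitude and decay under JZL184 favor clearance. Compare against treated controls, because blocking breakdown can also compensate for poor production. Aim for six to eight rats per group, recorded blind, and prioritize the 2-AG, THC and JZL184 comparisons if cells are scarce.

Use the punches for DAG lipase alpha and MAGL measurements, preferably activity assays, with immunoblots as the fallback. If they were frozen quickly and consistently, reserve some for 2-AG and anandamide by LC-MS/MS. Bulk 2-AG can be normal or even raised after repeated restraint, so it won't settle what happens at the synapse.

If all of that looks normal, compare agatoxin and conotoxin sensitivity of the IPSCs, since stress may have shifted which interneuron inputs you recruit.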